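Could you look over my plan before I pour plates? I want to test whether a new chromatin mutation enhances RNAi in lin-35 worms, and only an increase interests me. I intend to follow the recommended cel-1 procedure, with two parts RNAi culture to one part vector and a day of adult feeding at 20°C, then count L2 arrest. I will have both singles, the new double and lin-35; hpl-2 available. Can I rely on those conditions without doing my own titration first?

Yes, start there without a titration. This is the clone, background and question that the procedure suits, and the controls in your first experiment will show whether it is working on your plates.

Keep every part of it. Combine OD600-matched cultures 2:1 before seeding. Take first-day gravid adults raised on OP50, feed them for 24 hours, and move them to fresh mixture for a 4-hour lay. Remove them, stay at 20°C throughout, and score each strain when its vector-only counterparts are adults.

Run all four strains together. Expect about 5% arrest in lin-35 and around half in lin-35; hpl-2. The latter makes a negative result for your new double interpretable, so don't strengthen the food merely because lin-35 looks almost unaffected.

If those two controls fail to separate, put lin-35 on 100%, 67% and 25% culture and vector, using one schedule. Should undiluted food also be weak, try it from the parents' L1 stage, and check the clone and plates if that fails too.

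Otherwise, accept the low baseline and call enhancement if the new double reproducibly exceeds both singles by a clear margin.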